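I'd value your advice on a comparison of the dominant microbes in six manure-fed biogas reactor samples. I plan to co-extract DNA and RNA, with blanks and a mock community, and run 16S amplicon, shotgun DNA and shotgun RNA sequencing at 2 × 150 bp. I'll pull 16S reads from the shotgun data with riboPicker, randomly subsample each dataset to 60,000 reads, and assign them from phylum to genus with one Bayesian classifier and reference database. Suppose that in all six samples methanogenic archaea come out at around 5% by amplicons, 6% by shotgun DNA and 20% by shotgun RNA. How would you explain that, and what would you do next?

I notice first that the two DNA methods agree, which argues against serious primer bias. Could subsampling explain the RNA result? At 60,000 reads, a 5% group contributes about 3,000, with a sampling error of roughly 0.1 percentage points. Even a 0.1% taxon gives about 60 reads, so depth is ample for the dominant microbes.

Next I follow the material through the bench steps. Co-extraction gives DNA and RNA the same lysis, and DNA surviving the DNase would pull the RNA result towards 6%. Air and cooling during sampling stress anaerobes, but moving from 6% to 20% requires about fourfold relative enrichment. That would mean selectively losing three quarters of the bacterial rRNA, which is unlikely with prompt preservation.

The one reagent that could readily do that is an rRNA depletion mix, since bacterial probes can remove bacterial rRNA while sparing much of the archaeal rRNA. Your plan includes none, so I take these to be total RNA libraries. Still, facilities often deplete by default, and neither blanks nor a DNA mock would reveal the distortion.

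That leaves biology. DNA counts gene copies, including those of dormant or dead bacteria arriving in manure, whereas RNA mostly counts ribosomes. Methanogens also tend to have fewer rRNA operons than the Firmicutes common in digesters. Together, these could comfortably produce the gap.

My reading is therefore that the methanogens hold about four times as much rRNA per gene copy as the rest of the community. That fits an active population, but does not measure its growth or methane production. I would first confirm that no depletion was used, expecting roughly 80% or more of the raw RNA reads to be ribosomal. If it was used, the 20% is uninterpretable and the libraries need remaking. Otherwise, I would confirm the ratio by archaeal and bacterial qPCR and RT-qPCR, then compare mcrA transcripts with methane output.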